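Anyone studying muscle by X-ray scattering would expect tough collagen to withstand resin embedding better than delicate muscle filaments. Yet in Technovit 9100 the collagen signal can disappear, for unknown reasons, while the filament pattern persists with shrunken spacing. A convincing pattern, you see, can owe its dimensions to the preparation.

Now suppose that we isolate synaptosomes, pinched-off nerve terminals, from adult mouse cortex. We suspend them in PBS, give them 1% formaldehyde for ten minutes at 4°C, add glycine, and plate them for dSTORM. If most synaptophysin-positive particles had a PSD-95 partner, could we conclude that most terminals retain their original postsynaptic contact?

Again, we would know the arrangement only after chemistry had had a chance to change it. Our fixation corresponds to the embedding, and our pairing to the filament spacing. But muscle shrinks, whereas loose particles can join. Strangers could pass as synapses and inflate our count, by an amount nobody has measured.

So we couldn't. Even this gentle formaldehyde treatment clumps synaptosomes, probably because it cannot be fully quenched. Fix with the crosslinker EGS at 2–2.5 mM for ten minutes, quench with glycine, and let the negatively charged particles attach to positively charged glass without spinning. Unfixed terminals aggregate too, so minimize pelleting and waiting. Before believing the pairs, mix separately dyed aliquots, process them, and look for particles carrying both dyes.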